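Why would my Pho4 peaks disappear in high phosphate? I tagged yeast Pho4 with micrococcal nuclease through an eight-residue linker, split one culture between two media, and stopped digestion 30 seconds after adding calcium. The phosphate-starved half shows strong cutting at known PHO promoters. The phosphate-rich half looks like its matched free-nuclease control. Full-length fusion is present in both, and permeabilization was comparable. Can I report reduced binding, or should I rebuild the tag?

You can report reduced binding, and you do not need a new tag.

Rebuilding becomes necessary when a fusion with a short linker is expressed but has never been seen to cut. Its nuclease may be unable to reach DNA from the tagged terminus, although that explanation is unproven. In that case, you would try about 33 residues, including a 3×FLAG spacer, before drawing any conclusion about occupancy.

Your starved cells, however, cut the expected promoters with exactly the same protein. This linker evidently lets the nuclease reach DNA when Pho4 is bound. The loss of signal also fits the known export of Pho4 from the nucleus when phosphate is plentiful.

Carry on with the ordinary comparison. Scale fragment-end counts by genome size divided by mapped fragments, subtract the equally scaled control for each medium, and compare the same promoter windows across biological replicates. Your early samples are well suited to this. Describe binding in high phosphate as undetectable above background, since the assay cannot establish that occupancy is zero.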